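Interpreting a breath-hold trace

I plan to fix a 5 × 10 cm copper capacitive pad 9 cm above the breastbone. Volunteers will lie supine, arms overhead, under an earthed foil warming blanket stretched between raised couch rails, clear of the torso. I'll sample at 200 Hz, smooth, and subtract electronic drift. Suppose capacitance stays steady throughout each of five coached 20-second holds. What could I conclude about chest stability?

If I imagine five flat traces from a chest that was actually moving, I have to ask what the pad was sensing. Clothing is an unlikely culprit, because ordinary dry fabric lets the electric field through and mostly moves with the chest.

The foil is different. With the volunteer beneath it and the pad 9 cm above the breastbone, I read the blanket as lying between them. An earthed conductor there intercepts the field, so the pad measures its distance to the foil. Because the foil is stretched between rails and clear of the torso, it stays still when the chest moves. Any coupling around its edges should be tiny. Fast sampling, smoothing and drift subtraction cannot recover the missing signal, and every hold would look excellent. The pad would escape this shielding only if it were mounted beneath the foil.

I could therefore conclude nothing about chest stability from this arrangement, since I would expect a nearly flat trace during normal breathing too. I would remove the foil or use a nonconductive blanket, then confirm that free breathing gives clear oscillations and calibrate against a known small displacement. Only then would a steady trace show that the chest stayed still within that detection limit.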